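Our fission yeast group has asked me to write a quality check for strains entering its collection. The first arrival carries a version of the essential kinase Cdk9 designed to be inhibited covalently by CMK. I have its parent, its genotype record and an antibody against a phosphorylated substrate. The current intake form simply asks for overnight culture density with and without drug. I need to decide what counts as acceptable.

I would hate to discard a good strain over that overnight reading. In budding yeast, a single CMK dose in liquid can start wearing off after about one cell cycle, leaving hours for regrowth, while drug in agar can suppress colonies for days. Results are mixed across labs even in that species, so I must check whether it carries over to ours.

My draft test will use rich agar with 10 µM CMK alongside agar with 0.1% DMSO. I will spot matched threefold dilutions of both strains, thin enough to give single colonies, and incubate at 30°C until the controls are clear. Acceptance requires much poorer growth on drug than on solvent, with no such change in the parent. An ambiguous answer calls for titrating CMK in the plates.

The antibody gives me a second check. I will add 20 µM CMK to growing cells and compare phosphorylation at zero and 15 minutes, then follow it for a full cycle. Users needing longer inhibition should try redosing every 20–30 minutes and verify it by blot.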